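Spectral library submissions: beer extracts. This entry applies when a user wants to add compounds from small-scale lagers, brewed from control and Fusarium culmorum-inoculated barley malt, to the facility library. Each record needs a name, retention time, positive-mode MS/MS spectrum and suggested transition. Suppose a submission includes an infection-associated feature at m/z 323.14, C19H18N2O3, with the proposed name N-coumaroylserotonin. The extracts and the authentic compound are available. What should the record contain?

1. Withhold the proposed name. In lager from heavily inoculated barley, this feature is a different compound from N-coumaroylserotonin. Accurate precursor mass cannot separate isomers, and a good similarity score can conceal the mismatch.

2. Record LC-MS/MS of 323.14 in the extract, with and without added standard. The spike shows where the authentic compound elutes in this matrix.

3. Compare retention and the acyl ion. This step decides the entry: the standard gives m/z 147.04, whereas the infection-associated compound elutes separately and gives 131.05. Accept the proposed name only when retention and diagnostic fragments both agree.

4. Enter a separate peak giving 131.05 as a "putative oxygenated cinnamoyl-serotonin derivative." The fragment points to a cinnamoyl amide, but another oxidized tryptamine could also fit the amine half.

5. List 323.1 → 131.05 as the first transition to try. Have users check its sensitivity and selectivity on infected-malt and control beers before any series. Copying the standard's 323.1 → 147.04 could make them miss the compound.

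6. File the standard and that native peak as two records, each with its own spectrum and retention time.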